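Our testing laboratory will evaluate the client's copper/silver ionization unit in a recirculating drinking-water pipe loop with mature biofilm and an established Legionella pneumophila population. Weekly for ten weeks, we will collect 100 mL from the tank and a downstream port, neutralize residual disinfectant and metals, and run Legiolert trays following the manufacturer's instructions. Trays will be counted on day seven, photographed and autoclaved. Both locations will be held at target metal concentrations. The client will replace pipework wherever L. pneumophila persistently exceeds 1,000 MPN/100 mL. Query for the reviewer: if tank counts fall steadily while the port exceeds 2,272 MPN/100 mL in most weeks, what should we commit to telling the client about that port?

A tray count depends on having some negative wells, so a result above 2,272 MPN/100 mL means that every well turned positive. We lose the actual concentration, but the client's threshold is well below that ceiling, so dilution would not change the decision. Neutralization prevents continued killing in the bottle, and holding both locations at target metal levels makes underdosing an unlikely explanation.

Next, consider what makes a well positive. Legiolert was designed for routine water samples, where its selective medium suppresses the accompanying bacteria well enough that browning or turbidity can be read as L. pneumophila. A port shedding mature biofilm may deliver a much heavier load of other organisms, and weeks of copper and silver may favor tolerant ones. Some, including Pseudomonas, can produce positive wells. A few hundred or thousand such cells breaking through could fill much or all of a tray.

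Real persistence is very plausible, since Legionella is established here and biofilm shelters it. However, both explanations predict a falling tank count and a saturated port. The tank cannot vouch for specificity at the port, because their communities may differ, and weekly repetition would simply repeat the error. Photographs cannot identify the organism either. The liquid in the wells can, but the present plan destroys it on day seven.

Commit to reporting a persistent exceedance only with the organism confirmed. Before autoclaving each week's port tray, subculture several large and small positive wells on BCYE with and without cysteine, and identify the isolates to species. If confirmation supports counts persistently above 1,000, tell the client that the port meets their replacement criterion, reporting unconfirmed weeks as unresolved. True persistence is more likely, but false positives are a real risk when pipework depends on it.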